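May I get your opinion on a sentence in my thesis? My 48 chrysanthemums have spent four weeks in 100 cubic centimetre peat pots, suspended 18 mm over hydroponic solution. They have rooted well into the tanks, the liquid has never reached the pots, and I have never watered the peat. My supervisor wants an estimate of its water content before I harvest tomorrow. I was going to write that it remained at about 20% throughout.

That could be 50 percentage points too low. Three roots stuck together can be enough to wick solution across your gap, taking initially dry peat above 70% water by volume. Before moving anything, record whether each pot has a continuous wet bundle, separate roots, or none reaching the liquid. Oven-dry samples from each group; for your pot size, grams lost equals percent water. Report group counts and moisture as harvest values only. The 70% guide has limited support, so use your measurements, and sample early too next time.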